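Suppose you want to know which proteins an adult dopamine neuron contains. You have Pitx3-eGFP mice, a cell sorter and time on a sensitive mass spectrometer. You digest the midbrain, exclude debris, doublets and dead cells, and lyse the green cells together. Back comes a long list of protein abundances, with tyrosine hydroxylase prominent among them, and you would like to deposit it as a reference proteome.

Before you do, ask which cells went into that tube. Some green neurons carry little dopamine transporter, or Dat, and about half of those aren't dopaminergic. Dat-low cells are around a tenth of the labelled population in the brain, but they can be the majority after sorting. Probably the long-projecting dopamine neurons die more readily, though that is unproven. Your viability gate passes the others, and your spectrometer averages them all.

So demand a second credential. Cross in a Dat-Cre-driven red reporter, collect double-positive cells, and tell readers that you have left out Th-positive, Dat-low neurons.

Then hold the sort up against the brain. Count TH and transporter transcript in individual sorted cells and in age-matched sections, midline included. Call a group's sorted fraction s and its tissue fraction t. Divide s/(1−s) by t/(1−t), and anything above one means over-recovery. Take abundances from the sections. And do make those counts yourself, because my rough figures rest on thin evidence, and your digestion may behave differently.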